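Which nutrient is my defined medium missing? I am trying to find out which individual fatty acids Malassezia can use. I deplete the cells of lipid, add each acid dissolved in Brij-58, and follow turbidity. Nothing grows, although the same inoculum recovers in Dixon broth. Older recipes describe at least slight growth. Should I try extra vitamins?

Change the detergent before adding nutrients. Brij-58 is fine for Saccharomyces synthase mutants, but lipid-depleted M. furfur and M. pachydermatis will not grow in it even with 1 mM oleic or palmitic acid. Diluting it will not rescue them. Slight growth under older recipes may have come from residual rich-medium lipid or Tween.

Buy Tergitol NP-40, taking care not to order Nonidet P-40. Dissolve each acid at 5–10 mM in warm 10% Tergitol and filter. Collect colonies in plain water, then starve about 5 million cells per ml in lipid-free, detergent-free minimal medium, shaking for three days at 33°C. Combine one part rewarmed stock, one part cells and eight parts medium. Follow OD600 for 72 hours with shaking at 33°C, subtracting a cell-free blank for each supplement.

Oleic and palmitic acids should now support good growth, while cultures given only Tergitol stay clear. This rests on a single strain of each species, with less documentation for M. pachydermatis, so check yours in each detergent with and without palmitic acid.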